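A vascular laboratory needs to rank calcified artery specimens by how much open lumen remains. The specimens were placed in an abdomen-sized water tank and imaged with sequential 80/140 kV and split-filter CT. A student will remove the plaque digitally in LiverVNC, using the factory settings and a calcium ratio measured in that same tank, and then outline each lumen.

**What could distort the outlines?**

The default iodine correction adjusts for size, which the tank ratio already includes. Sequential scans underestimate calcium by roughly 20%, leaving bright plaque. Split-filter plaque can saturate at either extreme.

**Can the student assume which way size moves the ratio?**

No. Larger objects can raise it in sequential scans and lower it in split-filter scans. Scanners may differ, so she should measure calcium's low-versus-high-energy HU slope at two diameters.

**What should precede outlining?**

She should disable that correction, enter each mode's tank slope, and verify that subtracted standards match a blank.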